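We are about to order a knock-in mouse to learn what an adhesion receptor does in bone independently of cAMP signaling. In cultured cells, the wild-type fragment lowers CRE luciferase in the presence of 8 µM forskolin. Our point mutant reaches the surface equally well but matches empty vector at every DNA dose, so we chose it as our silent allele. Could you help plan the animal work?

Hold the order until you know the allele is silent. If wild type activates both Gi and Gs, merely weakening Gi could leave them balanced, and your mice would carry an active receptor.

Titrate both constructs at 0, 8 and 50 µM forskolin, calculating receptor/vector luminescence within each treatment. Residual Gs is easiest to see at zero, and residual Gi at the top. Then test whether pertussis toxin unmasks stimulation and whether Gαs/olf knockout unmasks suppression, verifying each with known constitutive receptors. Proceed if the mutant stays flat throughout, remembering that Gq and G12/13 remain untested.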